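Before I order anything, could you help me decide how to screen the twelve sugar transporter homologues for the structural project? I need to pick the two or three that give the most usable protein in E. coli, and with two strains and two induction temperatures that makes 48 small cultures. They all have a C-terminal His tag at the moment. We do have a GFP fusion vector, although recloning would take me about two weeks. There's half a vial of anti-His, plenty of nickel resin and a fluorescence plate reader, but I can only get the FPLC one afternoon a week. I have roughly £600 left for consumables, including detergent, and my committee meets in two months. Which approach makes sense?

I'd keep the His tags and screen by small-scale nickel pull-down. Recloning would take a quarter of your time, and 48 cultures are manageable with the resin you already have.

In the first two weeks, grow 10 ml cultures in batches, harvest equal amounts by OD, and lyse with lysozyme and DNase plus freeze-thaw or sonication. Solubilise in 1% DDM for an hour at 4 °C, then spin, ideally at 100,000 g. Bind to 25 to 50 µl of resin, wash with 30 mM imidazole and elute with 300 mM, keeping 0.03% DDM in both. Run Coomassie gels with an empty-vector control, and don't boil the samples. Transporters often run below their predicted mass, so save the anti-His for ambiguous bands.

In weeks three to five, grow the best five or six at one litre, purify from membranes and run size exclusion. Three or four runs per afternoon should be realistic on a 24 ml column. Choose on a symmetrical peak, little void material and stability after several days at 4 °C, since the highest expresser may just aggregate. That leaves three weeks for repeats and slides.

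Make DDM your main purchase. Get a quote for 5 g, which should cover this if you keep solubilisation and column buffer volumes modest, and postpone other detergents until you have finalists.

GFP would be better if you expected many more constructs or had fluorescence detection and ample time on the FPLC. If the first screen gives no convincing bands, blot the eluates and reclone just the best few.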